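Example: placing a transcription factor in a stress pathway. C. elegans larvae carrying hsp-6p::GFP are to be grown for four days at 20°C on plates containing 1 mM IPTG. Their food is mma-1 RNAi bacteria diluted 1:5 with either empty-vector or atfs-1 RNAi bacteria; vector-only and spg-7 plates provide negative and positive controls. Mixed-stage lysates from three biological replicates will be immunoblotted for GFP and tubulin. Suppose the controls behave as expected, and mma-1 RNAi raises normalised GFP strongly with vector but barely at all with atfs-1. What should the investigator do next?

Your blot measures GFP accumulated from the hsp-6 promoter, so a weak band could mean that the stress went unsignalled or that there was less stress to signal. The main alternative is that atfs-1 double-stranded RNA competes for uptake and silencing machinery, weakening the mma-1 knockdown. Your design already gives both arms the same proportion of mma-1 bacteria, although empty vector is an imperfect match for a long competing RNA. If ATFS-1 were irrelevant, you would expect induction to persist, perhaps somewhat reduced. To erase a strong response, competition would have to push the knockdown below the level that stresses mitochondria. That is possible with a diluted trigger, but much less likely than losing ATFS-1, the established direct activator of hsp-6.

Mixed stages could also matter, because stressed worms lacking ATFS-1 may develop slowly, and tubulin does not correct for stage. However, the reporter is inducible in larvae as well as adults, so a modest delay would not explain its near disappearance. A look at the plates will reveal any severe arrest or death.

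I would take the result as evidence that mma-1 knockdown activates the mitochondrial unfolded protein response through ATFS-1, and move on to whether that response protects the animals. Compare development and survival on mma-1 RNAi in wild-type and atfs-1 loss-of-function worms, with vector controls for each. Measuring endogenous hsp-6 and mma-1 transcripts in those animals will extend the finding beyond the transgene and document the knockdown along the way.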